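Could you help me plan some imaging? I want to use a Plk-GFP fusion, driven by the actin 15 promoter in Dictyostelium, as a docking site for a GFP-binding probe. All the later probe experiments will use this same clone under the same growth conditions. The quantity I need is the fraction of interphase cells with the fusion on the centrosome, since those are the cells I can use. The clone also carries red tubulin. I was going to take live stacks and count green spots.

Go ahead and count them. Overexpression becomes a problem when you read a fusion's timing as that of the native kinase. In Dictyostelium, overexpressed Plk and Nek2 stay on centrosomes throughout the cycle, while knock-ins are detectable there only around mitosis. Your docking site, however, is the overexpressed fusion itself, in the very clone you will use. Whether abundance, the tag or kinase activity puts it there, its presence is exactly what you need to measure.

Settle log-phase cells in a glass-bottomed dish and change to your usual imaging medium. Choose fields in the red channel, then collect two-color stacks through the full depth of the cells at fixed settings. Identify interphase cells by their radial microtubule arrays, and score each for a green spot above the surrounding cytoplasm at the center of the array.

Divide the number of positive cells by the total number of interphase cells scored. Use that fraction to decide how many cells to image in each probe experiment, and carry on with this clone.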